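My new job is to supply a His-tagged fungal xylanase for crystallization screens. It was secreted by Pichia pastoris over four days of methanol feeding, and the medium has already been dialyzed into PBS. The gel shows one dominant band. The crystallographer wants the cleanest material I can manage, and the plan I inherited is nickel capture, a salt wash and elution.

Calling this pure from one band could miss yellow Pichia pigment, which clings to protein through salt and imidazole washes. After the imidazole wash, I will give the bound enzyme 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then 30 of detergent-free buffer before eluting. Triton X-100 is no substitute. The evidence covers only nanobodies, so I will first purify small portions with and without LDAO, comparing recovery, activity and spectra at equal protein concentrations. I want no absorbance from 350 to 500 nm. If untreated enzyme already passes, I can skip the detergent.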